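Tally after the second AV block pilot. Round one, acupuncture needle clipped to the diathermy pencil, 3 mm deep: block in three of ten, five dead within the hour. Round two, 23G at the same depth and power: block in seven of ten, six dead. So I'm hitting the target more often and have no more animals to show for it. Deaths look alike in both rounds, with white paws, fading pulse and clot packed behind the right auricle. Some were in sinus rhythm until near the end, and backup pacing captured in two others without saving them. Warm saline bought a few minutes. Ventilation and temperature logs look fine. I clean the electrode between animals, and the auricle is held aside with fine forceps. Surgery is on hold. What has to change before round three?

Switch to surface ablation. White paws, clot and death despite sinus rhythm or capture all point to hemorrhage. My first suspect is the energized needle, which at either width tends to stick and tear the myocardium on withdrawal. Lasting block does not require penetration. Next are forceps tears and perforation of the atrium or aortic root. Needles do work in some labs, so confirm the source and pilot the change.

1. Find the hole. In any retained carcasses, rinse away the clot under magnification and gently inject dyed saline through the vena cava, then retrogradely through the aorta. Tears at the grip or auricle base implicate retraction, while a scorched leak implicates the electrode.
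2. Rest a polished, blunt wire about 0.8 mm across on the myocardium between the aortic root fat pad and the aorta. Keep clear of the aorta itself, which a 2 mm tip usually touches, causing fatal bleeding.
3. Start around 20 W for 5 seconds or 25 W for 3 seconds in coagulation mode, adjusting for your generator.
4. Replace the forceps with a moist cotton swab, nudging the auricle without pulling.
5. Rehearse on fresh cadavers, testing for leaks after retraction and burning separately. If tissue sticks or chars, reduce power.
6. After ablation, press lightly for two minutes with gelatin sponge, then check behind the auricle before closing.

Review the deaths with your veterinarian, then restart with three nonrecovery animals. Resume survival surgery once they hold block for an hour with a dry field and good pulses, and confirm block at one, two and four weeks.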